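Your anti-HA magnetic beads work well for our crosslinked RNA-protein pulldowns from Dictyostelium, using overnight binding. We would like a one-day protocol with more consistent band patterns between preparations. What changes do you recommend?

Shorten binding to 1 to 2 hours at 4 °C. That usually captures most HA-tagged protein and limits proteolysis and RNA trimming, the likeliest sources of variation in Dictyostelium lysates.

- Harvest at a consistent density or developmental stage, and freeze crosslinked pellets in advance.
- Lyse on ice with a broad protease inhibitor cocktail plus 10 µM E-64, since cysteine proteases are abundant, and clear at 16,000 g for 10 minutes.
- Match lysates at about 2 mg/mL, starting with 25 µL of bead slurry per mg of protein.
- Fix the RNase dose, time and temperature, for example 3 minutes at 37 °C with freshly diluted enzyme, then chill immediately.
- Wash twice with buffer containing 0.5 to 1 M NaCl and twice with low salt, timing each wash.
- Elute in LDS sample buffer for 10 minutes at 70 °C, adding reductant after removing the beads to limit antibody release.

On the first run, split one lysate between 1 hour, 2 hours and overnight, and blot the bound and unbound fractions. If you label the RNA, compare that pattern too, since fragments formed in the lysate can label strongly while barely showing on the blot. If short binding leaves much behind, double the beads before extending the time.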